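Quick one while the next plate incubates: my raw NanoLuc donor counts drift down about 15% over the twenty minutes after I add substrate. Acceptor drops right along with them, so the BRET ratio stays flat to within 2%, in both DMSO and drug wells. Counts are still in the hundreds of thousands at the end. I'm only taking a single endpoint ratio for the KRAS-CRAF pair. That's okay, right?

Yes, that's fine. A 15% decline over twenty minutes is normal for NanoLuc as the substrate is consumed and decays. Because the acceptor is excited by the donor, both channels fall together and the ratio cancels the drift. Yours holds within 2% in both DMSO and drug wells, with plenty of light left, so take your endpoint anywhere in that window.

Just use about the same delay for each plate, say ten minutes after adding substrate, and carry on.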